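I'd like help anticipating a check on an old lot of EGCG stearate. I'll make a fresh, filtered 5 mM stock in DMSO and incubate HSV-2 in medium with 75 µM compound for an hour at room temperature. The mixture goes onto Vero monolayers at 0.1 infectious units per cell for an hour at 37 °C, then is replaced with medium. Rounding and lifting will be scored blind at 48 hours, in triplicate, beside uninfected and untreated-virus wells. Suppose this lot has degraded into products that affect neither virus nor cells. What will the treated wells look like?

If this check gave me the wrong answer, it would be because the treated wells stayed healthy and I passed a dead lot, while the uninfected and untreated-virus wells both behaved perfectly. Working backwards, what those controls cannot see is the solvent. Diluting 5 mM stock to 75 µM gives 1.5% DMSO, which contacts the virus for two hours and the cells for one.

Could that protect the monolayer? HSV-2 is enveloped, but 1.5% DMSO is well below the concentrations that disrupt membranes, and Vero cells tolerate such a brief exposure. Any effect on replication should fade once the medium is replaced. At 0.1 infectious units per cell, about a tenth of the cells are infected initially, and 48 hours allows roughly two or three rounds of replication. Even halving the inoculum would only delay the damage slightly. I would need something like a hundredfold loss, as a rough estimate, for the wells to look convincingly protected, and this exposure is very unlikely to deliver that.

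The hour at room temperature could also cost some infectivity, which would go unseen if the untreated virus were prepared fresh. However, loss in medium over an hour should be modest and again far short of what is needed. Holding the untreated virus for the same hour with 1.5% DMSO would match both factors, though I wouldn't expect it to change the outcome.

With an inert lot, then, I expect the treated wells to look essentially like the untreated-virus wells at 48 hours. They should show widespread rounded, refractile cells, clumping and substantial lifting, with similar scores, while the uninfected monolayers remain flat and attached. The check should correctly show no protection.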